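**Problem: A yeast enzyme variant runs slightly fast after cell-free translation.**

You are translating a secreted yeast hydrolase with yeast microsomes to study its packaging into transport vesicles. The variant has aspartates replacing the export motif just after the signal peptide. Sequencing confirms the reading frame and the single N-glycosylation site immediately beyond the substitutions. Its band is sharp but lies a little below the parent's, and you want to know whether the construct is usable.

**Possible cause:** The variant may be correctly cleaved but one glycan short, a difference of roughly 2–3 kDa. Sequencing cannot exclude this, because acidic residues just ahead of an intact sequon can keep it from being used. The parent can acquire its glycan despite co-translational receptor binding next door.

**Test:** Make asparagine-to-glutamine versions of the parent, the variant and a noncleavable control. Resolve them beside the originals on a long gel, comparing bands that survive proteinase K. Digest parallel samples with Endo H.

- A variant that matches both cleavable standards and stays put while Endo H lowers the parent lacks its glycan.
- A variant that runs above its own glutamine version, or drops on digestion, is glycosylated.
- If the two cleavable standards disagree, use the noncleavable one to distinguish a retained signal peptide from a charge effect.

**Action:** If the glycan is absent, verify that the glycan-free parent binds its receptor and is secreted, then compare motifs without glycans.

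**Limits:** Support is thin and varies between labs. Some acidic variants are glycosylated, so test each one.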